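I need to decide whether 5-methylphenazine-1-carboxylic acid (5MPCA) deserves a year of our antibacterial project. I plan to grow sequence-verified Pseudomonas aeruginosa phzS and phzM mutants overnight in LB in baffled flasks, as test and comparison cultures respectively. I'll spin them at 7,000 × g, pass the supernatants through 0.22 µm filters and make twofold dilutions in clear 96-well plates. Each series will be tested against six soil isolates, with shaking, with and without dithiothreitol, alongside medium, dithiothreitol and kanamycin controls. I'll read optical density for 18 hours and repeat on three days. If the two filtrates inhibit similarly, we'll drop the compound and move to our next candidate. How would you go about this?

The genetics point the right way: PhzM methylates phenazine-1-carboxylic acid to 5MPCA, and PhzS converts that to pyocyanin. A phzS mutant should therefore make your compound, while a phzM mutant should not. What matters for your decision is whether any reaches the soil isolates intact.

5MPCA is a reactive, short-lived intermediate that is normally passed promptly to the next enzyme. Its methylated ring is open to attack by amines and other nucleophiles, which are abundant in LB and in cells. During an aerated overnight culture, much of it could become aeruginosin-type red pigments or other adducts, so a coloured supernatant would not prove its presence. Whatever survives must then last through filtration, dilution and incubation without a producer to replenish it. Dithiothreitol can change its redox state but is unlikely to recover material already converted. Similar inhibition could thus simply mean that neither filtrate contains much 5MPCA, though labs report mixed results on how much accumulates in phzS mutant supernatants.

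The comparison also has an unequal background. The phzM mutant retains PhzS and can make 1-hydroxyphenazine, which is itself antibacterial and could offset a real contribution from 5MPCA. Both filtrates will contain other Pseudomonas inhibitors too. I am less concerned about pigment absorbance, since starting readings and full growth curves should expose large effects, or about dithiothreitol toxicity, which your control covers. None of the controls, however, demonstrates exposure to 5MPCA.

I think the risk of a false negative is high, and I would not drop the compound on these filtrates. I would make two changes. First, use freshly dissolved synthetic 5MPCA as the deciding test material, against the same isolates with a matched vehicle. Second, measure the intact compound by LC-MS in assay medium at dosing and over the incubation, so you know the exposure achieved. Inactivity despite confirmed exposure would justify moving on. Rapid disappearance might also argue against investing a year, but on grounds of stability, with potency still unresolved.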